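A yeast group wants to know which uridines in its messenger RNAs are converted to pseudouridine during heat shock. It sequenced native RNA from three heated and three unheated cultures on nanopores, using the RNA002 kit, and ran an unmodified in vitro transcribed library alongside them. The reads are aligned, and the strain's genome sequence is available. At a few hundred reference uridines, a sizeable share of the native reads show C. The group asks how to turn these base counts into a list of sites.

A hasty report would present each C fraction as the percentage of molecules modified. Following how the counts arise shows what they really support.

Pseudouridine alters the current as RNA crosses the pore, and the basecaller may interpret that change as C. RNA004 basecalling largely removes this error, so demanding it there discards real sites, and one scores background-corrected Dorado occupancy instead. These libraries were made with RNA002, where the miscall is the established signal. The usual mismatch analysis applies.

Let f be the fraction of molecules modified at a position. Suppose a modified molecule reads as C with probability e, and an unmodified one with probability b. The expected C fraction is then

m = f × e + (1 − f) × b.

Subtracting the background gives

m − b = f × (e − b).

Excess mismatch therefore rises with occupancy, but its scale depends on e, which varies with the surrounding sequence. The procedure follows from this.

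1. Basecall and align all libraries identically, so that the control gives a fair estimate of b.
2. Remove genomic variants and ambiguously mapped reads, since both can produce C without modification.
3. Require adequate coverage, for example 20 reads in both sample and control.
4. Calculate C/(C + U) at each position, obtaining m from native RNA and b from the control.
5. Test for excess C with Fisher's exact test, correct for the number of positions, and rank reproducible sites by m − b.
6. Compare heated and unheated cultures at the same position, where e should be unchanged.
7. Confirm important sites by chemical mapping, because other modifications can also cause miscalls.

Reports of signal strength vary between laboratories and contexts. Check yours by sequencing matched modified and unmodified oligonucleotides. These measure e and b, allowing the estimate f = (m − b)/(e − b) wherever e clearly exceeds b.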